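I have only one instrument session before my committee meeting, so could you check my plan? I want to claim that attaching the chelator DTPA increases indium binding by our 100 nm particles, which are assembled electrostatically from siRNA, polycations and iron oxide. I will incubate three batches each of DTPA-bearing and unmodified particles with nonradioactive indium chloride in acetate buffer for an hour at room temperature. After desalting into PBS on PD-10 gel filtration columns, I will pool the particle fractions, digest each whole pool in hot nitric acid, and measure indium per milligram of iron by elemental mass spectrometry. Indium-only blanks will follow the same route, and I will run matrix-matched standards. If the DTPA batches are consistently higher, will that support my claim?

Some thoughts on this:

The unmodified particles will probably bind some indium, because both siRNA phosphates and iron oxide surfaces attract trivalent metals. For scale, 0.1 mg of siRNA carries about 0.3 µmol of phosphate, while 0.1 mg of DTPA offers about 0.25 µmol of sites, so the background could be substantial. However, DTPA holds indium far more tightly, and your unmodified batches measure that background directly. It could narrow the gap, but would not explain DTPA batches being consistently higher.

Indium also hydrolyses near neutral pH and forms a poorly soluble phosphate, so colloids could accompany the particles through the column. Acetate helps keep it dissolved during incubation, and the PD-10 cutoff of roughly 5 kDa lies far above soluble indium complexes of a few hundred daltons and far below a 100 nm particle. Any precipitate that forms in PBS and elutes early should appear in the indium-only blanks, where free indium is most abundant. That risk is covered.

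Salt could loosen an electrostatic assembly, since the screening length in PBS is under a nanometre, and the two formulations might be recovered unequally. Still, each siRNA has about forty charges holding it to the polycation, and dividing by iron corrects for particle losses. Recovering 40% instead of 80% halves both elements and leaves their ratio unchanged. Digesting the whole pool also removes sampling error from settling or aggregation.

Sensitivity looks comfortable. Just one nanomole of indium is 115 ng, or about 11 µg/L in 10 mL, at least a thousand times a typical detection limit. With matrix-matched standards, errors of around 3% for each element give about 4% on the ratio, and three batches per formulation will show whether the difference exceeds preparation scatter.

Yes, I am fairly confident that consistently higher indium per milligram of iron would support your claim that attaching DTPA increases binding under these conditions. Use the session as you have planned.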